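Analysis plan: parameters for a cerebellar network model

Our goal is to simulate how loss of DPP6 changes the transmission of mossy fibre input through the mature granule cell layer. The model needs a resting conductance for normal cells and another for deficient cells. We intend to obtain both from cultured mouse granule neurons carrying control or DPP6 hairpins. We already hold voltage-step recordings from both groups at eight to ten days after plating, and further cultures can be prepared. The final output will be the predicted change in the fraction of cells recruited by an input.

We will fit the model to new recordings made 14–18 days after plating. The existing data come from neurons that are still changing electrically, before the knockdown has its much larger effect on conductance. Using them would probably make the simulated cells too similar and understate the change in recruitment. Their matched controls do not solve this, and neither does scaling by capacitance, because the missing effect had not yet developed.

Cultures will be fed and stocked to stay healthy through day 18. We will accept the window once control cells fire strong spike trains without sodium channel blockers and show no daily trend in resting potential or input resistance. Interleaved recordings will then supply G = ΔI/ΔV near rest and capacitance for each group. Measured resting potentials and threshold currents will be used to check the model cells before we simulate the network.

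We will not rescale the early data, since the age dependence is known only qualitatively, from one laboratory. A pilot of both groups near days 10, 14 and 18 will check our window first.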